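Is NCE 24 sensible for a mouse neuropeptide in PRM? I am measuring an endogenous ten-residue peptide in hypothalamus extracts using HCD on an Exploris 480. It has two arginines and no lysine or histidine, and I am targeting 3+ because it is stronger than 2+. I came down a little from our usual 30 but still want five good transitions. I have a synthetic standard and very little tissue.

Settling on 24 could understate your achievable sensitivity by destroying long fragments. When charges outnumber Arg, Lys and His residues, here three against two, the optimum can be around 15, roughly ten below the 2+ ion's. Five good transitions can already be present there, probably because the extra proton eases cleavage.

That offset rests on little evidence, so infuse your standard across NCE 4 to 42, in two-unit steps with five shuffled repeats. Average them, ignore precursor-derived peaks and fragments shorter than three residues, and use whichever energy makes the fifth-ranked fragment most intense.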